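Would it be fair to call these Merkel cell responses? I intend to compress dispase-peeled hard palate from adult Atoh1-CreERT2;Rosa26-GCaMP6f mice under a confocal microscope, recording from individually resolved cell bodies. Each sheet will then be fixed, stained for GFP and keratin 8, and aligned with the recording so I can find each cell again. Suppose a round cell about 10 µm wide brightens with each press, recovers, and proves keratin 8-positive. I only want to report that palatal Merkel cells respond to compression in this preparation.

Yes. That is a Merkel cell response, and you can report it as one.

The worry with this cross arises when fluorescence alone stands in for identity. In adult hard palate and gingiva, most of its labeled area is negative for keratin 8 (K8), and irregular labeled patches often respond to compression. Someone who outlines a green region and sees it brighten has not shown that a Merkel cell did anything. That is why people who rely on the label should use VGLUT3-Cre and verify it by staining.

You will have the trace and the K8 stain from the very same resolved cell. That identifies it directly, however many other cells the driver labels and whatever the reason for their labeling. The usual pass mark of about 90% K8-positive cells is for trusting a population whose members are not individually confirmed, so you do not need to meet it.

Carry out the work as you describe it:

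1. Save a reference image of each recorded field, including the landmarks you will use for alignment.
2. Draw each outline around a single cell body, typically 9–12 µm wide.
3. Extract its fluorescence, subtract background, and calculate the change from baseline divided by baseline for each press.
4. Exclude cells whose signal never recovers.
5. Fix the sheet, stain for GFP and K8, and match each recorded cell to its stained image.
6. Keep the cells with a clear match and positive K8 staining. Leave the rest out of the Merkel cell data.

Only about a third of Merkel cells carry the reporter in this cross, so allow time to search for suitable ones. That affects your yield and takes nothing away from a confirmed cell.

Keep your current mice, show the trace beside the matching stain, and state that K8-positive Merkel cells in peeled palate respond to compression.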